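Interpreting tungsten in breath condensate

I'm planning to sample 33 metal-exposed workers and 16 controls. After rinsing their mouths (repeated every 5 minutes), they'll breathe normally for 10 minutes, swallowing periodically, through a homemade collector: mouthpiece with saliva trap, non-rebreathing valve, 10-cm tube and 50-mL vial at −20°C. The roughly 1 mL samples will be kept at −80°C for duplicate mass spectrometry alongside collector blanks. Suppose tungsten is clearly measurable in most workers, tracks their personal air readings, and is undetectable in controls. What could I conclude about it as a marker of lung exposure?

Tungsten has a very low ordinary background, so its presence in workers, absence in controls and agreement with personal air readings together point to an occupational source. Clean collector blanks would exclude the homemade apparatus. The remaining question is how the metal reaches the vial.

Saliva is one candidate, because inhaled dust also lands in the mouth and would track exposure. However, repeated rinsing depletes that deposit, swallowing limits pooling, and the trap intercepts liquid. If roughly a microlitre still entered a 1 mL sample, saliva would need about a thousand times the condensate's tungsten concentration to explain the signal. Substantial carryover is unlikely with these precautions, and an amylase assay on a subset could confirm that.

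Dust inhaled during collection could also pass straight back out. This would matter if sampling took place beside a running process, but nothing described suggests that. In a clean room away from production, with work clothing removed, the contribution should be small, so the location is worth recording.

The reasonable conclusion is that condensate tungsten is a promising non-invasive marker of recent inhalation exposure, most likely reflecting material deposited in the respiratory tract. It distinguishes exposed from unexposed people and follows exposure intensity. It does not yet quantify lung dose or long-term retention, locate the deposit within the airways, or indicate injury, because condensate contains a small and variably diluted sample of lining fluid. Repeated sampling after a shift and after a weekend would show what period of exposure it represents.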